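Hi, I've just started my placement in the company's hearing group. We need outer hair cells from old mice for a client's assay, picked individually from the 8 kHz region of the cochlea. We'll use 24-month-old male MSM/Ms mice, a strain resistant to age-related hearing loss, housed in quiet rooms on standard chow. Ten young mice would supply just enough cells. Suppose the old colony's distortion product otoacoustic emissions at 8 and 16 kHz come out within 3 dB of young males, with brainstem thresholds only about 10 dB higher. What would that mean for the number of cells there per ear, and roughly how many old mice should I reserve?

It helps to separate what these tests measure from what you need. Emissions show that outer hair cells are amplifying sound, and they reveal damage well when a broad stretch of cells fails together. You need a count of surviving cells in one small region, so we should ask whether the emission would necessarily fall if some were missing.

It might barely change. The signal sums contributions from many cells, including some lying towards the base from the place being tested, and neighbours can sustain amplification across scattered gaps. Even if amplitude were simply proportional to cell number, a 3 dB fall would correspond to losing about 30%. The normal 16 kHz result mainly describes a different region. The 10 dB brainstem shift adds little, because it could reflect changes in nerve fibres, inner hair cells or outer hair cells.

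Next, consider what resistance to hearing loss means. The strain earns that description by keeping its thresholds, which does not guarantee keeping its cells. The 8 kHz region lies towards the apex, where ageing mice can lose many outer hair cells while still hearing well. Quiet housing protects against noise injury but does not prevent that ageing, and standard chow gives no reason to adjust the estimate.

None of this establishes how many cells remain. Is the 30% figure even an upper limit on the loss? Only if the emission tracks the local count, and we have just seen why it may not. If healthier regions help to supply the signal, the 8 kHz place could be far more depleted.

The size cannot be worked out from the hearing results. What has been found experimentally in old, well-hearing mice of this kind is that half to three-quarters of the apical outer hair cells can be gone while emissions stay almost youthful. The evidence is narrow and the explanation unsettled. Counting stained cells at that place in a few old and young ears would show where your colony stands. With half remaining you would need 20 mice, and with a quarter, 40. Replacements take two years, so plan for the worse figure.

Reserve about 40 mice alive at 24 months, since each ear may hold only a quarter to a half of the young number at 8 kHz. Count that region in the first few animals, and adjust the reservation before releasing any.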